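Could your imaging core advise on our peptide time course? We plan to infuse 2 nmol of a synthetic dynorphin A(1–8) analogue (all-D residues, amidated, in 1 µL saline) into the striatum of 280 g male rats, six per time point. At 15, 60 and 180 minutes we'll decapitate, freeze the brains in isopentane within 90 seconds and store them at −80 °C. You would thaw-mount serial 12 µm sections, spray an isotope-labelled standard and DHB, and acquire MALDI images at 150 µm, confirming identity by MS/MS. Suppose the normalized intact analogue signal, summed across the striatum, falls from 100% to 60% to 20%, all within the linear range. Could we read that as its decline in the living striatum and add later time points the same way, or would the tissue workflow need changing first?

My first concern is degradation after death. Rapid freezing and heat stabilization matter for endogenous dynorphins because peptidases can cleave them within minutes and resume work during thaw-mounting. But those enzymes recognize L residues. This analogue is all-D and amidated, so appreciable cleavage during 90 seconds of handling or a brief thaw is unlikely. Heating would risk the morphology for little gain.

Does that stability make an 80% loss implausible? No, because an intact peptide can still leave by diffusion and by drainage into cerebrospinal fluid or blood. Backflow along the cannula could vary the delivered dose, but it should affect all three groups alike.

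Could I be counting native dynorphin A(1–8)? MS/MS would not ordinarily distinguish chirality, but amidation shifts the mass by about 1 Da, and 2 nmol vastly exceeds the picomole amounts or less typical of a striatum. Ion suppression could differ between regions, but the sprayed labelled standard addresses that, and incomplete extraction should largely cancel in a relative comparison of the same tissue.

That leaves spreading. A single section could lose signal merely because peptide moved into its neighbours, but serial sections summed across the striatum capture that redistribution, along with any slight smearing during mounting. With the signals in the linear range, neither saturation nor the detection floor is a good explanation for a fivefold fall.

I am therefore fairly confident that you can read this as a decline of intact analogue in the living striatum, relative to the 15 minute value, although it would not by itself demonstrate metabolism. Keep the tissue workflow and add the later time points the same way, reporting any that drop below the validated range as below quantification.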